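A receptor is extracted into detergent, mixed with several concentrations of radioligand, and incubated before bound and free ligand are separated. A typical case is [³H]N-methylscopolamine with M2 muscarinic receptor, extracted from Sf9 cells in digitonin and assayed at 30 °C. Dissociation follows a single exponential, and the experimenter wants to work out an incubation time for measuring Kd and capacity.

Incubate this preparation for about 15 hours, and confirm that time with a full binding time course.

One-step binding approaches equilibrium at the rate k_on·[L] + k_off, so five dissociation half-lives give at least 97% completion. Now suppose that sites also shift slowly toward lower affinity, which is the likely but unproven explanation here. They fill quickly and then release some ligand, although dissociation can still look single-exponential.

Write binding as a plateau P, plus a slowly decaying excess A, minus a fast filling term. Because binding starts at zero, the last amplitude must be P + A:

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

Once the fast term vanishes, the fractional overestimate is (B − P)/P ≈ (A/P)·exp(−k_slow·t). The wait therefore depends on k_slow, which the dissociation half-life does not supply.

Fit this empirical curve below, near, and above Kd, leaving P free. Fixing P at zero would assume that the decline is all inactivation. Expect a peak near 20 minutes and steady binding from 9 to 21 hours, and choose a time within the observed plateau at every concentration.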